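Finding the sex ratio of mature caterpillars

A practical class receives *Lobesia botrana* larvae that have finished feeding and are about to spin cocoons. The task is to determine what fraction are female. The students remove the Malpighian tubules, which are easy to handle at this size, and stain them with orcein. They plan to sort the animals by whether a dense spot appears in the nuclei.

Sex these larvae by their testes or ovaries during the dissection, or stain third instars instead. The spot, formed from W chromosome copies, changes as *L. botrana* females develop. It is clear in third instars, tiny or absent in the large nuclei of fifth instars, and fragmented in adults. Counting every spotless mature larva as male can therefore miss females, even with flawless staining. Score a consistent spot as female, but leave a negative undetermined unless the gonads settle it or known females of that stage reliably show the spot.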